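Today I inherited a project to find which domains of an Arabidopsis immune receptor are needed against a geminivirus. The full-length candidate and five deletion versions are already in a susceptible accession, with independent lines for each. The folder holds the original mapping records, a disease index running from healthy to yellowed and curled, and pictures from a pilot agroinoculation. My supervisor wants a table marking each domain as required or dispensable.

First I must replace that index with one score per symptom, each judged against empty-vector plants. Every entry in the table depends on distinguishing a working receptor from a dead one. Away from its donor, even the intact gene might lower viral DNA tenfold or more and prevent chlorosis while barely touching curling. The index would then call everything diseased, and losing an essential domain would seem to change little.

The mapping records will tell me how much to hope for. If plants homozygous for the resistant locus fell short of the donor, my positive control probably will too. If heterozygotes were intermediate, I should watch dosage among lines.

I will code the pots and grow ten inoculated plants per line beside their own mocks. Chlorosis, curling and anything else conspicuous get separate columns, with 1 meaning absent, 2 faint, 3 clear on two or more leaves, 4 widespread and 5 severe throughout. Adding the columns or keeping the worst would bring the problem back. Readings near days 10, 14 and 28, shifted to suit the controls, should catch brief curling delays and late yellowing.

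For each column I will use Mann–Whitney tests against the vector control with a Holm correction. Young-tissue qPCR gives fold reduction, which is control load divided by line load. I cannot assume chlorosis will follow load, since that pattern rests on a single system. I will find the responsive symptom in the full-length lines and commit to it before repeating.

A version counts as active when independent lines repeatedly reduce both virus and at least one symptom, however curled they remain. I will label that incomplete protection, and label symptom relief without less virus as possible tolerance. Bacteria-free inoculation will exclude blocked delivery. Finally, I will write "required" only after confirming that the inactive version is correctly spliced and its protein accumulates.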